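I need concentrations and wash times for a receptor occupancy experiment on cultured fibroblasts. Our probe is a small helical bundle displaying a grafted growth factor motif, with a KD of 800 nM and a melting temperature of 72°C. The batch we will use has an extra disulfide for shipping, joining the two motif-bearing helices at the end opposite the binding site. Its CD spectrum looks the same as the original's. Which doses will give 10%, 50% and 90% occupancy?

Measure the crosslinked batch's KD before choosing doses. Tying those far ends can tighten binding more than tenfold, probably by realigning helices that already look stable by CD. Your intended half-occupancy dose could then nearly saturate the receptor. Evidence for such gains is limited, so test your purified monomer beside the original. Scout from 5 nM to 50 µM, then center a twofold series on each KD, allowing for slow dissociation. Use free concentrations of KD/9, KD and 9 × KD, and base wash times on the newly measured off-rate.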